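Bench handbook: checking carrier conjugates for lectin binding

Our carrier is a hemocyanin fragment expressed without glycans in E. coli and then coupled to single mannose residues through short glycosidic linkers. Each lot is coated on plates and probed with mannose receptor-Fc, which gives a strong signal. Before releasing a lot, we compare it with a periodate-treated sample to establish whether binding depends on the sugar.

Periodate can raise lectin binding to complex glycans, possibly by damaging outer sugars and exposing resistant inner ones. This conjugate carries only single mannoses, each oxidizable and with no sugar beneath it. Use the oxidized sample as an ordinary negative control.

1. Oxidize one aliquot with excess sodium periodate in the dark. This cleaves the vicinal diols that the receptor needs for binding.

2. Take a second aliquot through the same procedure without oxidant, so that handling losses are accounted for.

3. Desalt both and reduce residual aldehydes, which could otherwise capture the probe.

4. Coat equal amounts and verify the coating, because less protein on the plate also lowers the signal. Include unconjugated fragment to define the baseline.

5. Probe in calcium-containing buffer, since this is a C-type lectin. Add competing mannose to parallel wells to confirm specificity.

6. Read a fall toward baseline as sugar-dependent binding, provided the mock remains strong, and release the lot. If substantial signal remains, repeat with fresh periodate, because incomplete reaction is the first suspect.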